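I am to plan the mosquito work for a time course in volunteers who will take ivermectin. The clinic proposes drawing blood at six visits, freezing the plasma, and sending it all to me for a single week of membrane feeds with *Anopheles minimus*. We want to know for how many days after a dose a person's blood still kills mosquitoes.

Each point on this curve will come from mosquitoes swallowing a sample, so it will reflect the meal as well as the drug. Around the LC50, spiked human plasma kills more *An. minimus* than equally spiked blood, while in *An. dirus* it kills fewer. Undosed controls show nothing amiss. It's unproven that samples from dosed people behave likewise, but I could easily misjudge how long the killing lasts.

Feeding fresh whole blood at each visit avoids that. Freezing it whole is out, because hardly any *An. minimus* would feed.

For visits I can't cover, the first thing to try is plasma frozen at collection, mixed with fresh compatible red cells to a hematocrit of 0.45. The meal then holds plasma concentration × 0.55. I'd have to show that it matches fresh blood, using one split *An. minimus* cohort, equal final concentrations near the LC50, drug-free controls and three replicates scored at ten days.

I'll ask the clinic for same-day whole blood and rear a batch of mosquitoes for every visit.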